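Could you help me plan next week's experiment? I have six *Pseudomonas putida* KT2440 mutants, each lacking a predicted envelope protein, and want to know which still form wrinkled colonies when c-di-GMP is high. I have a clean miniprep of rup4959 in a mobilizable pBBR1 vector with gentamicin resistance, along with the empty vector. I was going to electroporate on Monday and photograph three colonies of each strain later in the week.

A quick result could make a dispensable envelope protein look essential for wrinkling. Electroporation can reportedly rearrange this construct, which could leave resistant but falsely smooth colonies. Only one laboratory has described this, without a rate, but conjugation avoided it. Put your miniprep into *E. coli* and use triparental mating.

On Monday, grow that donor and a pRK600 helper at 37°C and your recipients at 30°C. Include wild type and an empty-vector donor. On Tuesday, mix 0.75 mL of each partner, spin, rinse, and spot in 50 µL LB onto a 0.45 µm filter on antibiotic-free agar. Leave it overnight at 30°C. On Wednesday, wash the cells into 10 mL M9 and plate dilutions with 100 µg/mL nitrofurantoin plus 50 µg/mL gentamicin.

When colonies appear, streak at least 50 per strain, since three could miss a second morphology. Inspect them under a stereomicroscope after 48 hours.

For smooth mutants, compare the recovered plasmid's digest with your miniprep, cure by unselected growth, remate and score 50 more. If they remain smooth, complement the deletion.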